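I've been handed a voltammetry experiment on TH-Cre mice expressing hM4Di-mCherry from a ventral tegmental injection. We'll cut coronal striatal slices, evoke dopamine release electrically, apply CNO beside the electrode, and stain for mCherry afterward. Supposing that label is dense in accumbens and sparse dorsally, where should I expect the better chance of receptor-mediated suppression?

I'd be predicting a drug's reach from a tagged protein's location. That fails when the drug acts on one part of a cell and the consequences travel to unlabeled parts. With systemic CNO, inhibited somata could reduce output through dorsal axons that this fusion barely marks, probably because little is trafficked there.

But these slices contain no midbrain cell bodies, and CNO goes directly onto terminals. Any hM4Di effect needs receptor on the spot, and receptor is exactly what the stain reports.

The accumbens is therefore the better prospect, with the size of any suppression left for the recordings to show. I'll run the usual CNO and vehicle applications and use the fusion staining to document receptor at each site.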